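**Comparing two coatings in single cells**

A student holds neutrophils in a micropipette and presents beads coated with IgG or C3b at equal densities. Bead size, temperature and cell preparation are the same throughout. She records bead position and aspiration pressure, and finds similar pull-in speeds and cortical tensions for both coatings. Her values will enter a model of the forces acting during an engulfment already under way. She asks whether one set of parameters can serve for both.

Micropipette data mislead when they are used to predict how often a bound bead will be engulfed in suspension. Delivered C3b beads can go in as readily as IgG beads, although many would stay outside after a free encounter. That question calls for mixed suspensions and quenching of external bead fluorescence.

This student's model, however, concerns engulfment that has already begun. The chance of starting appears nowhere in it, and the micropipette directly measures what she needs. She should proceed with the usual analysis.

For each cell, she takes pull-in speed from the slope of bead position against time during inward movement. She obtains cortical tension from aspiration pressure and the pipette and cell radii using the law of Laplace. She then compares coatings within donors and reports the differences with their uncertainty. If the plausible differences are too small to matter to the model, one parameter set is justified. Her conclusion is that engulfment, once started under these conditions, has similar mechanics with either coating.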